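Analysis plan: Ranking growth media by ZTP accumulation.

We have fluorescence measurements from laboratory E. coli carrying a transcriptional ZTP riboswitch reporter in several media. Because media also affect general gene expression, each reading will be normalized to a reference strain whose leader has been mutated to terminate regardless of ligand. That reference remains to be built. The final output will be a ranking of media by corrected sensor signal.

Fluorescence arises when polymerase passes the terminator, through either antitermination or leakage. Our reference must lose the first without gaining the second. Inverting even four loop-end pairs can leave it on, although pairing, GC content, and U-tract are preserved. This limit is poorly established across terminators, so we will measure ours.

We will accumulate inversions one pair at a time from each end of the antiterminator overlap. Every variant will also be assayed without the aptamer and upstream antiterminator strand. Normalization will use the least-mutated variant that stays off regardless of ligand and whose isolated terminator matches wild type.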